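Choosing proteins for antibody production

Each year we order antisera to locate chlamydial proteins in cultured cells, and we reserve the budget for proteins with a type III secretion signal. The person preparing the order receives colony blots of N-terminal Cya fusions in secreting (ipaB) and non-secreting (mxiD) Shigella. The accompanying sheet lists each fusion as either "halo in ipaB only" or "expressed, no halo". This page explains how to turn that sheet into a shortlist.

1. Shortlist ipaB-only halos, which establish secretion.
2. Retest every haloless fusion before dropping it, because many may be secreted. Immunoblot pellets and 25-fold concentrated supernatants from exponential cultures of both strains.
3. Confirm that cAMP receptor protein stays inside and ipaB releases IpaD, to exclude lysis and failed secretion.
4. Divide each unsaturated band by the culture volume loaded, then calculate supernatant/(supernatant + pellet), because traces of abundant fusions prove nothing.
5. Add candidates with a clear share released only by ipaB. Compare with known secreted and non-secreted fusions, since no cutoff is validated.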